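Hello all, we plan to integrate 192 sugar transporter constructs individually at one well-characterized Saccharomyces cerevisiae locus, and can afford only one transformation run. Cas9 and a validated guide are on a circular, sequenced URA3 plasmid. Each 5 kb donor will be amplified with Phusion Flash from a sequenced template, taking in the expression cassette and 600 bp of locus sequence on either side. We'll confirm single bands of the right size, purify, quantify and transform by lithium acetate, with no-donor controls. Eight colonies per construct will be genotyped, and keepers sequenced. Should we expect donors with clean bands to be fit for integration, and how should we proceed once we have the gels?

A clean band tells you that most of the visible product is about the right length. A donor with a point mutation would look identical, so polymerase errors are the first consideration. Taking a rough Phusion error rate of one per million bases per doubling, 5 kb and twenty doublings give around one mutated molecule in ten. Those errors will rarely prevent recombination, and sequencing the keepers catches them, usually with a sibling colony available.

The wrong product could also run at the right size, but that is improbable from a sequenced template. Residual template may be invisible on the gel, although it is a tiny fraction of the DNA, and any colonies it produced without integration would fail genotyping. Purification removes the primers, salts and enzyme. Slightly ragged ends would also go unseen, but they matter little with 600 bp arms, since yeast resects the ends and can recombine with far shorter homology.

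On the plates, growth without uracil reports plasmid uptake, so some colonies may have escaped cutting. Your guide is validated, the no-donor controls show that background, and genotyping distinguishes escapees from integrants. Recutting would matter if the donors retained an intact target, but I am assuming the usual design, in which the insertion removes or splits it.

That leaves sampling. If half the colonies are correct, a reasonable guess for this system, the chance of finding none among eight is 1 in 256, or about one construct in your set. At 30% correct, it would be about eleven constructs, generally recoverable by picking more colonies from the same plates. A few transporters may be toxic, but further checks on donor quality would not reveal that.

The risk that clean donors prove broadly unfit is low, even with only one run available. Once the gels look right, purify, quantify and transform as planned.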